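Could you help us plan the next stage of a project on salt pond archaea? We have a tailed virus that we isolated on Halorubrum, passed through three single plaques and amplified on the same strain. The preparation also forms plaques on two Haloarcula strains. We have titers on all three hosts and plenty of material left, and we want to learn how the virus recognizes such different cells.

What catches my eye is that plaque passage is your only evidence for having one virus. Unrelated phages can stay together through that procedure, and the same concern reasonably extends to archaeal viruses. Your Haloarcula plaques could belong to a passenger, so settle this before studying receptors.

1. Sequence the preparation you titered. Build a de novo assembly and review all well-covered contigs, checking for misassembly and mixed bases.

2. Image many intact particles by electron microscopy, taking care that low salt does not damage them. See whether capsids and complete tails fall into separate size classes.

3. If both checks indicate two viruses, compare their tail length ratio with their tape measure gene length ratio. This rule comes from phages, so treat any match as tentative, and skip it if the tail sizes overlap.

4. Identify plaques on all three hosts with primers specific to each genome, testing uninfected lawns too.

If one verified virus accounts for every host, proceed to receptors. Otherwise, try separation on different hosts, recheck purity and measure each range afresh.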